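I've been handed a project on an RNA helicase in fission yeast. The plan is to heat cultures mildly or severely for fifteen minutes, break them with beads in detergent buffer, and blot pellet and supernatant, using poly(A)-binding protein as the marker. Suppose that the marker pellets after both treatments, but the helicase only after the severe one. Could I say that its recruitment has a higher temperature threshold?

I'd be inferring what was together beforehand from what stays together through a separation. Weak contacts can fail along the way, leaving no sign that they existed. A protein complex treated with the cross-linker DSSO, for example, can be whole in solution yet run as halves on a native gel, possibly because a weakened interface yields during the run.

If my helicase is only lightly bound after mild heat, it could drop off during lysis, and my threshold would describe stability instead of recruitment.

In budding yeast, a protein in mild-heat foci can vanish from native pellets while Pab1 remains, probably for this reason, and crosslinking can recover it. The evidence is slim, and for fission yeast I have only a suspicion. So I'll split each culture after stress, treating half with 1% formaldehyde for an hour in ice water and then 0.1 M glycine before breaking the cells. I'll include fixed unstressed cells, a soluble enzyme control and microscopy. If mild heat gives visible foci, and enrichment only after fixation, I'll drop the threshold claim.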